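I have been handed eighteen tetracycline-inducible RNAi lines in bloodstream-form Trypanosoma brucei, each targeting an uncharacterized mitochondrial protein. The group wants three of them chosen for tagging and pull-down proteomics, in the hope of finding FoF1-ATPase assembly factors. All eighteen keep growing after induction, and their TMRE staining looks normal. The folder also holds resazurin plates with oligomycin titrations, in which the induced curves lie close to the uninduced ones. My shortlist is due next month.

My shortlist is only as good as my test for partial ATPase loss. The enzyme has so much spare capacity that normal growth and TMRE exclude little. Oligomycin hardly helps, because even strong depletion may only halve its EC50.

I will retest with carboxyatractyloside, which blocks the ADP/ATP carrier supplying the enzyme. Strong depletion can shift that EC50 tenfold or more, possibly because the few remaining complexes cannot cope with restricted ATP. The evidence is thin and concerns structural subunits, so I will first try both drugs on an OSCP knockdown and parental cells, with and without tetracycline. I need to check solubility and price, since doses may reach millimolar levels.

After about four days of induction, I will run ten threefold-spaced doses, with induced and uninduced cells sharing a plate and each having drug-free wells. Hits are lines whose EC50(uninduced)/EC50(induced) exceeds parental variation on a log scale.

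Shift size does not measure complex loss, so I will choose the final three using blue native immunoblots, carrier blots and safranin O assays in permeabilized cells.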